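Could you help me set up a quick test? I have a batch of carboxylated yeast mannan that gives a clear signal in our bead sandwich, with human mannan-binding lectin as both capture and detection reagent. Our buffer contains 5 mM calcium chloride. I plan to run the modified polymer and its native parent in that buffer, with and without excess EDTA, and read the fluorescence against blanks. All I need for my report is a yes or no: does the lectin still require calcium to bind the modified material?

Your plan will answer that. Extra calcium levels matter when you ask how much signal carboxylation costs. The modified mannan reads lower than native, and going from 5 mM to 30 or 100 mM narrows that gap without closing it, for reasons still unsettled.

You are asking only whether calcium is required, so the size of the gap plays no part. Excess EDTA removes free calcium and abolishes the signal from both polymers. Compare each polymer with its own EDTA wells, confirm that the signal falls to the blank, and keep your usual buffer.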